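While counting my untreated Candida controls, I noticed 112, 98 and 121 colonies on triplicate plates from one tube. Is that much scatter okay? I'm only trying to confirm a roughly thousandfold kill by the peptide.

That scatter is fine. Your mean is 110 colonies, and random sampling alone gives a standard deviation of about the square root of that, or 10.5. Yours is 11.6, almost exactly what you'd expect. A thousandfold kill is 3 logs, while your highest and lowest plates differ by less than 0.1 log.

Just make sure the treated sample is countable:

- At the control's dilution, a thousandfold kill would leave about 0.1 colony per plate. Plate the treated sample 100 and 1,000 times less diluted, if you can, to get roughly 11 and 110 colonies.
- If a plate is blank, report the kill as greater than your detection limit allows you to measure.
- These triplicates measure plating precision, so use three independent cultures if you plan to report the result.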